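A yeast geneticist might reasonably trust a tagged protein fragment that is expressed at the natural level and carries the mutation under study. With the prion protein Sup35, however, such a tracer can abolish the difference in aggregate size between mutant and normal strains, possibly by recruiting proteins that split aggregates. However carefully matched, a tool that takes part in a living process can change the comparison it was meant to report.

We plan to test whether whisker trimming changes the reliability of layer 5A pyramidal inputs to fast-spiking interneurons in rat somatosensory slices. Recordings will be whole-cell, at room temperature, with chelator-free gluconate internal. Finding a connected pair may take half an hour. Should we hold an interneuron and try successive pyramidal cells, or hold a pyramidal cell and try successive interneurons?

The seemingly harmless internal is our tracer, and trimmed and untrimmed rats are our two strains. Whichever cell is held receives a long exposure before measurement begins. If that makes unreliable synapses reliable, a real effect of trimming could shrink, while unequal search times could create a false one.

Which cell matters is a particular fact about this connection. Dialysing the pyramidal cell appears to raise release probability, nearly doubling EPSPs over 20–30 minutes and lowering failures and paired-pulse ratio. The tracer can be omitted in yeast, but here we need the pipette and must limit its time in the cell.

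Hold the interneuron, therefore, and record promptly from each fresh pyramidal cell, noting both break-in times. Compare groups in matched early windows and again after 30 minutes. Evidence for the presynaptic location is limited, and the stable layer 2/3 connection offers no guidance, so replace each partner in turn in some long recordings. Only changing the pyramidal cell should start the growth again.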